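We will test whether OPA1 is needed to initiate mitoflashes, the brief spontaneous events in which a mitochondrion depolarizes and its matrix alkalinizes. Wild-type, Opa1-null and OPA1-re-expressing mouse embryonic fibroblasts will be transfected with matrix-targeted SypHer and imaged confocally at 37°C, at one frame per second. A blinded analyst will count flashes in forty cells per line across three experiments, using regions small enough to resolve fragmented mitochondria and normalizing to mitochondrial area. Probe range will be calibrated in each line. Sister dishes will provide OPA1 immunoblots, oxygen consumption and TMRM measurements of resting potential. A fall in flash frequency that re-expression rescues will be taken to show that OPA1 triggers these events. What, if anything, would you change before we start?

Your event has two parts, depolarization and alkalinization, and SypHer reports only the second. Keep that in mind as we ask how removing OPA1 could lower the count.

Fragmentation could hide events in tiny mitochondria, but your small regions and area normalization largely address that. A shifted resting pH could compress the probe's response, which calibration in each line should reveal. Re-expression handles unrelated peculiarities of the null line, and one frame per second should catch events lasting several seconds.

Why, though, does the matrix alkalinize? When the membrane potential drops, the respiratory chain faces less opposition and pumps protons out faster. Counting pH flashes therefore stands in for counting depolarizations in cells with a healthy chain. Opa1-null cells have disordered cristae and often impaired respiration. Their mitochondria might depolarize just as frequently, yet fail to pump hard enough to produce a detectable pH rise. Results differ between labs, however, on whether flashes arise this way and can be lost while depolarizations continue.

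Re-expressing OPA1 would be expected to repair respiration and bring visible flashes back. You could then obtain exactly your predicted loss and rescue even if OPA1 played no part in starting an event. Calibration would not expose this, because it shows only that the probe can respond when pH changes. Oxygen consumption and resting TMRM in sister dishes might raise suspicion, but neither tells you whether brief depolarizations continue. For that, you need to watch the potential of individual mitochondria over time.

I would therefore image low, non-quenching TMRM together with SypHer in all three lines, and make transient depolarizations, scored independently of pH, your primary count. Check that null mitochondria hold enough dye for a drop to be visible, using an uncoupler at the end. Persisting depolarizations without pH flashes would place OPA1 downstream of initiation, while loss and rescue of both would support a requirement for initiation, though not direct triggering. I cannot say which you will find, but I am quite sure SypHer alone cannot distinguish them.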